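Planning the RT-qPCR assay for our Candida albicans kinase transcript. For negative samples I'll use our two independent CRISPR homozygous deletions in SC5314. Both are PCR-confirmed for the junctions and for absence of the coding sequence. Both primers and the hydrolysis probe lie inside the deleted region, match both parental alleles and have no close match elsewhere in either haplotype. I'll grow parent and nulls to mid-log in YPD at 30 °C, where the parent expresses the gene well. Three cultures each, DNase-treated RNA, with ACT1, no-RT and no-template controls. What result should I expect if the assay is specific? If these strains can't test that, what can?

These nulls are only useful if they really lack the template, so could a copy have survived? SC5314 is diploid, and transformation can leave Candida with an extra chromosome or a rearranged segment. Correct junctions alone wouldn't exclude a retained allele. But I also tested for the coding sequence itself and found it absent in two independent isolates, which covers a copy sitting anywhere in the genome. Any residual transcript from the flanks is irrelevant, since both primers and the probe bind within what was removed.

The parent is also quite heterozygous, and CRISPR editing can cause loss of heterozygosity beyond the target. In principle, a null could lose a cross-reacting allele of some other gene and look misleadingly clean. I've checked both haplotypes, though, and there is no close match to lose. That search also deals with related kinases, especially as a false signal would need two primers and a probe to bind together. Both target alleles match, so I shouldn't be undercounting in the parent.

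Might deleting a kinase change the cells enough to spoil the comparison? It could alter growth or morphology and shift ACT1 somewhat. Here, however, ACT1 only has to show that each sample contains amplifiable cDNA, and a modest shift can't explain the difference between strong expression and nothing. Mid-log YPD at 30 °C is a condition where I know the transcript is plentiful. Most Candida genes lack introns, so genomic DNA could mimic it in the parent, but the DNase treatment and no-RT wells already address that.

I'm very confident these strains can test specificity, and I'll go ahead as planned. A specific assay should give clear, consistent amplification in all three parent cultures and no target amplification in any culture of either null. ACT1 should come up at broadly similar cycles throughout, with the no-RT and no-template wells staying flat. That pattern will be enough for me to accept the assay for these growth conditions.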